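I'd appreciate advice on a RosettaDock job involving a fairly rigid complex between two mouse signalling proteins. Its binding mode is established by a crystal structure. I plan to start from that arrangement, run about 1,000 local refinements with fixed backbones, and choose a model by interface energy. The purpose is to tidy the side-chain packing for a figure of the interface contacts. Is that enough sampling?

Local refinement produces its models by making small rigid-body moves and repacking side chains around the pose you supply. The resulting scores describe that one funnel.

Sampling elsewhere becomes a concern when someone claims that an energy function is correct because the native beats decoys. In fixed-backbone RosettaDock on rigid complexes, random starts can leave deeper wrong funnels almost unvisited, so that claim needs a stronger search, such as ReplicaDock or ZDOCK, followed by identical refinement.

You are refining a binding mode that crystallography has already established. Even if the score preferred some distant arrangement, your figure would still show the crystallographic one, so finding that arrangement would change nothing.

Go ahead with the 1,000 refinements. Plot interface energy against interface RMSD from the starting structure, and look at the low-energy models that stay close to it. Inspect them for clashes and sensible hydrogen bonds, compare their contacts with the crystal structure, and use a representative one for the figure.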